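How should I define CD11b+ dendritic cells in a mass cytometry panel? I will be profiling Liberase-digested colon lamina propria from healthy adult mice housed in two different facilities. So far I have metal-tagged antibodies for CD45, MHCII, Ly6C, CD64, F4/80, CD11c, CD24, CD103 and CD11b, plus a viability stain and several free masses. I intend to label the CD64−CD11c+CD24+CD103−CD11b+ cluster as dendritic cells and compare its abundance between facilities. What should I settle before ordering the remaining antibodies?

Give two of your free masses to CD14 and CD26. The cluster you describe is a mixture, whichever instrument measures it. It holds conventional dendritic cells (DCs), a CD14+ DC subset and CD14+ atypical macrophages. Those macrophages lack CD64, F4/80, CD88 and CX3CR1, so the usual macrophage markers will not flag them. Labelling everything CD14+ as a macrophage is wrong too, because you would lose real DCs. The two CD14+ subsets together are around 30% of the gate.

Here is how I would proceed.

1. Stain CD14 and CD26 together on separate masses, and include a CD26 isotype control. Keep CD14 off any shared exclusion channel. Add CD88 as well.
2. Try a few samples and look at the CD64− cells before excluding anything by CD14. Check that conventional macrophages give a good CD14 signal with your conjugate.
3. From live CD45+MHCII+ singlets, remove cells expressing Ly6C, CD64 or CD88.
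4. Select CD11c+CD24+ cells and then CD103−CD11b+ cells. Count CD103+ DCs separately.
5. Plot CD14 against CD26, even if your algorithm returns one cluster. Label CD14−CD26+ cells as conventional DCs, CD14+CD26+ cells as CD14+ DCs, and CD14+CD26− cells as atypical macrophages.
6. Quantify each in every mouse, using matching colon regions, since the mixture varies along the organ. Do not apply a fixed correction.

Mass cytometry destroys the cells, so confirming the labels takes a parallel fluorescence sort. The CD14+CD26− cells should be vacuolated and take up more apoptotic cells. Only their CD14+CD26+ counterparts should induce Th17 cells in OT-II cultures with peptide and TGFβ. Dependence on IRF4 or CCR2 will not help, because both subsets need both.

Order the extra antibodies, and compare the facilities on three separate abundances, counting only the two CD26+ populations as this cluster's DCs.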